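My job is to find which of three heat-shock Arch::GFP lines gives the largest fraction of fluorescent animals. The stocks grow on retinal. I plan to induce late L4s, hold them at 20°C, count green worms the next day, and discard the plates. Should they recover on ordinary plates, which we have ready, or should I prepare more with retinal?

Ordinary plates would end the cofactor supply before its protein had accumulated. When a reserve dwindles faster than its recipient is made, the product can be abundant yet inactive. With Arch, free retinal probably gives out in about 6 hours, well short of the 12 needed for full activity, so these worms would show essentially no light-induced paralysis.

For that to mislead me, though, my measurement would have to depend on Arch working. I'm only counting fluorescence, and Arch::GFP is similarly bright with or without retinal. An animal with unloaded protein is still green, and none of these will go on to a behavioural test. The ranking won't be affected, so I'll put all three lines on the ordinary plates and count them the next day.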